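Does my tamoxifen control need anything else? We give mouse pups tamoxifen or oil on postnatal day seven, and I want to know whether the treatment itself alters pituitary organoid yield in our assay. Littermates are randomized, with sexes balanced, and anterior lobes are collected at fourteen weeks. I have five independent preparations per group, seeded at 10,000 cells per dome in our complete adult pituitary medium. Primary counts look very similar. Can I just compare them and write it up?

Yes, go ahead with the ordinary comparison.

The medium becomes a concern when cells taken from neonates are compared with cells taken from adults. The factor-rich adult recipe suppresses neonatal organoid formation, so it can hide a large age difference. That design calls for growing both ages in a reduced medium as well.

Your mice were treated as pups, but you collected the glands at fourteen weeks. Both groups therefore supplied adult cells, and you grew them in a medium developed for adult cells. You have no age mismatch that would justify a second medium.

Average the domes within each preparation and divide by 10,000 to get organoids per cell seeded. Compare the five values in each group, accounting for litter or culture day where these are shared. Make sure the counts used the same size cutoff and time after seeding. Report the difference with its confidence interval. If that interval includes zero, say that you detected no effect on adult organoid yield, and let its width show how large an effect remains possible.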